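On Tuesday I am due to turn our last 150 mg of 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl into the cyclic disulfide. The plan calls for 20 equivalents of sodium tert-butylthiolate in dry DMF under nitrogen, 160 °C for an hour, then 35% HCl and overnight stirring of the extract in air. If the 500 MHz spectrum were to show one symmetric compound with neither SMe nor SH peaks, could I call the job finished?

No, because that description also fits 2,8-bis(corannulyl)dibenzothiophene, which is what this substrate mainly gives in hot thiolate. I should expect about 60% of it. It has lost a sulfur, and a night in air won't put that back.

I'll risk only 10 mg on Tuesday and count the sulfurs in the quenched material by high-resolution MALDI. From a starting mass of 742.179, the dithiol would be 714.148, my disulfide 712.132, and the dibenzothiophene 680.160.

I also want NMR on the isolated solid, in case the light ion is a fragment. A bay proton signal at δ 8–9 in CDCl₃, furthest downfield and split by less than 2 Hz, would back up ring closure, though it couldn't decide the matter alone.

If closure is confirmed, my next small portion will get a cooler bath or a shorter heating period. That isn't guaranteed to save the sulfur, so it gets its own mass spectrum. The rest of the stock stays on the shelf until a small run gives a verified two-sulfur product.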